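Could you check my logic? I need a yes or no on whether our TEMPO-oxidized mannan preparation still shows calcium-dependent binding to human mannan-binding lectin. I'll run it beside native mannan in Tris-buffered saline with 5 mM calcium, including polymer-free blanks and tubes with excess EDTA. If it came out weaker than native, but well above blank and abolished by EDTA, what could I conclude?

Most people would worry about nonspecific sticking to the beads, but your blanks and EDTA tubes address that.

What catches my eye is that two different polymers get one buffer. A common setting can short-change the candidate it suits less, and that does happen here: 5 mM calcium understates oxidized mannan's binding relative to native, and 30 mM or more brings some of it back.

For this to spoil your conclusion, however, you would have to be measuring the size of the loss or interpreting an absent signal. You are asking only whether binding exists, and you are supposing a clear positive. An effect that lowers the signal cannot have created that positive.

Go ahead at 5 mM, with native mannan as your positive control. Given that outcome, you can answer yes, the oxidized preparation retains calcium-dependent binding.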